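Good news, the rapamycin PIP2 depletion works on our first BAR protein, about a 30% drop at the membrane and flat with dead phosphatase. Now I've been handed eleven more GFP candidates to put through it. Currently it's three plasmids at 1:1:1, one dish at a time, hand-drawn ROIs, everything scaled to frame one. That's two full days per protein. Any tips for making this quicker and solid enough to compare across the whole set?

The biggest savings will come from imaging multiple positions in multiwell glass and automating the ROIs. Validate the new workflow on your first BAR protein, then include it in every session as the reference.

- Put the anchor and phosphatase on one plasmid, with a matching dead version. An IRES or 2A works, but keep Lyn11 first because it needs its native N terminus. Meanwhile, keep your working 1:1:1 ratio and use a master mix.
- Use eight-well chambers, each holding three candidates and the reference, with active and dead enzyme. Image four or five fields per well every 15 to 20 seconds with focus lock, for two minutes before and five after rapamycin. Add an equal volume of warm 2x stock so it mixes quickly. A chamber takes about 90 minutes.
- Add a far-red membrane stain just before imaging each well. Segment with Cellpose or a Fiji macro and generate rim and cytosol masks for every frame. Avoid segmenting on GFP, since the mask would change as protein leaves.
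- Subtract background, calculate rim over cytosol, and normalize to the mean baseline, since frame one carries its noise into every point.
- Set expression and recruitment cutoffs beforehand. Exclude very bright or tubulated cells, because BAR proteins assemble and remodel membranes when overexpressed.
- Collect about 15 to 20 cells per condition on each of three days, shuffling candidate order and treating days as replicates. Include a PH sensor well daily to confirm depletion.

For the comparison, plot each protein's active minus dead response against its starting enrichment, with free GFP as the floor. A protein barely on the membrane cannot drop much, so score it as untestable, or try TIRF if you have it.

Before any time courses, spend an afternoon checking the localization of all eleven, which may shorten the list. Compare unnormalized rim over cytosol with and without Lyn11-FRB, at matched expression. The anchor itself might displace some candidates and make them look less responsive, which both normalization and the dead control would hide. If it does, try less anchor and confirm that localization recovers and the sensor still releases. Before calling a candidate PIP2 independent, retest without the anchor using overnight expression of active versus inactive 5-phosphatase IV, though its effects can be indirect.

If you have no motorized stage, fix wells at zero and five minutes instead, after checking that your 30% drop survives fixation.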